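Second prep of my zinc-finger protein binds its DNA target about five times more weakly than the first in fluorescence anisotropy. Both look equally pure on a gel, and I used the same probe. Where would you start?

I'd start with the active fraction of the second prep. Zinc fingers that have lost zinc or oxidised look identical on a reducing gel, and a prep that is only 20% active will appear to bind five times more weakly.

First, if any of the original prep remains, run both side by side in the same fresh buffer to exclude a change in the assay. Take a UV spectrum of each too. An A260/A280 near 0.6 indicates clean protein, whereas a value approaching 1 suggests nucleic acid, which both inflates your concentration estimate and competes with the probe. Compare band intensities at equal nominal loading, since these proteins often absorb weakly at 280 nm.

Next, try rescuing an aliquot. Incubate it with 1 mM neutralised TCEP and about 1.2 equivalents of zinc chloride per finger for an hour on ice, then spin and retest in EDTA-free buffer. Avoid a large zinc excess, which can precipitate it. Recovery points to oxidation or metal loss, although failure doesn't exclude irreversible misfolding.

The most informative test is a stoichiometric titration. Add unlabelled target to your probe to bring total DNA to at least ten times the weaker apparent KD, and titrate in each prep. If the second needs five times more protein to reach the breakpoint, it simply contains less active protein, and you can usually correct for that. If the breakpoints match, look for a real difference, such as salt carried over from the stock or a clipped terminus, which intact mass spectrometry would reveal.

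For nucleic acid contamination or a partly inactive prep, a heparin column with a salt gradient is the best cleanup, followed by gel filtration if you suspect aggregates. If you have to remake it, add 50 to 100 µM zinc at induction, include a 1 M NaCl wash, keep TCEP and about 10 µM zinc in the final buffer, and freeze single-use aliquots.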